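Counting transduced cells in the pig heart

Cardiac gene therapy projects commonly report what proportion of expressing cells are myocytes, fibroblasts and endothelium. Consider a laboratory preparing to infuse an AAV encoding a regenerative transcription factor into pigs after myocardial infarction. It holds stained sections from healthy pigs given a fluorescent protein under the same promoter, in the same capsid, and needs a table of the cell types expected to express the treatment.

Build the table from infarcted pigs given the therapeutic construct at the intended dose, route and time. Co-stain the cargo with cell markers, and count infarct, border and remote tissue separately. Use healthy and infarcted reporter animals as comparisons.

The existing sections are insufficient because capsid and promoter alone do not fix expression. Injury changes the vessels a vector encounters, and a transcription factor can change the cells it enters. In injured mouse brain, a reporter can misjudge a cell type's share more than tenfold. Whether the heart behaves similarly must be established by this comparison.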